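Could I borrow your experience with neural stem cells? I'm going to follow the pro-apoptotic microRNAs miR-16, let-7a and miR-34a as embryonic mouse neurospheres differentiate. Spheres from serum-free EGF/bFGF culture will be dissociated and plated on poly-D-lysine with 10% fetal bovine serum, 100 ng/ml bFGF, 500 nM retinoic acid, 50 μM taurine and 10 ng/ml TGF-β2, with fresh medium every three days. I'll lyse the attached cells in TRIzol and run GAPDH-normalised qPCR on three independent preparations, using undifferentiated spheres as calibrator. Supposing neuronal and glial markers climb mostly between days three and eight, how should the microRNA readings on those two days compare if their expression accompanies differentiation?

Since these microRNAs are pro-apoptotic, my first thought is whether a rise could just reflect cells dying from the induction. For that to explain your comparison, dying cells would need to supply a substantial and growing share of the RNA between days three and eight. But losses from dissociation and plating come mostly in the first day or two, and 10% serum, continued bFGF and regular feeding favour survival. Dead cells also tend to detach and leave with the medium, while you're lysing the attached layer. Any lingering plating stress would, if anything, raise the day-three reading and shrink a later increase. So death is unlikely to drive this comparison.

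That leaves the timing of differentiation. If expression accompanies it, miR-16, let-7a and miR-34a should be near or modestly above the sphere calibrator on day three. By day eight they should be clearly higher, with lower ΔCt values against GAPDH, rising alongside the neuronal and glial markers, though not necessarily by the same amount.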